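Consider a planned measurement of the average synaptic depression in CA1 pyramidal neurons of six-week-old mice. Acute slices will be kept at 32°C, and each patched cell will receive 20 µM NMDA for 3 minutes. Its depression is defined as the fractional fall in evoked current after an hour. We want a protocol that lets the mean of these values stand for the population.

A cell supplies a value only if it recovers, and bench experience shows that this pulse depolarizes some irreversibly. Let f be the fraction lost, R the mean depression in survivors, and L the depression the lost cells would have shown. Then:

Population mean = (1 − f)R + fL.

Reporting R therefore introduces an error of f(R − L). More recordings won't shrink it, and L is unobservable, so we must aim to reduce f while preserving induction.

Induction requires NMDA receptors during the pulse, but blocking them afterward still permits depression. Hence we apply the antagonist APV, at 100 µM for 5 minutes, immediately after NMDA. We also use artificial cerebrospinal fluid with 1.3 mM Mg²⁺ and 1 mM ascorbate throughout, which benefits cell health in practice. Time-matched cells given only APV account for drift and the antagonist itself.

That this lowers f relative to plain washout is an expectation still awaiting comparison, so count f in every group. If losses continue, shorten or dilute the pulse and confirm that depression remains.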